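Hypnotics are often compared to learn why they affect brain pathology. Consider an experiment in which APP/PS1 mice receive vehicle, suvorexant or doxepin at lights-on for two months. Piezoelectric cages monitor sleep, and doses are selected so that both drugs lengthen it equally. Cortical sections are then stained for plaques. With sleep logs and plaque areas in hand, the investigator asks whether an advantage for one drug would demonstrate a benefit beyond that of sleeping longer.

Such a conclusion requires that equal sleep be confirmed by EEG/EMG under both drugs. A piezoelectric system classifies a motionless, evenly breathing mouse as asleep, and it can therefore mistake quiet wakefulness for sleep. Drugs differ in how much of this state they produce, with sedating antihistamines such as doxepin a particular concern. The false sleep can be about as large as the apparent treatment effect, so a benefit that comes from sleep may seem independent of it. Because the error changes with treatment, it survives both vehicle subtraction and replication.

The match is tested in four steps.

1. Record EEG/EMG and piezo signals together in a subset given vehicle, suvorexant and doxepin at the experimental doses, again at lights-on. If each mouse receives all three, counterbalance the sequence and include washout periods.
2. Tabulate wake, NREM and REM by hour and by lighting phase. Treat added piezo sleep in the active phase as a warning of sedation. Validation is needed even when that warning is absent.
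3. Within each phase, compute B = piezo sleep − EEG sleep for each treatment. Subtract B(drug) − B(vehicle) from the piezo gain to obtain the true gain.
4. Estimate the suvorexant minus doxepin difference in EEG total sleep and in NREM sleep. Accept equivalence only when the confidence limits are small relative to the gain, since a nonsignificant test is not enough. Otherwise, use EEG to choose new doses.

A verified match supports the claim that duration cannot by itself explain a plaque difference, though depth of sleep might. An unverified match should be reported as "similar piezo estimates," with duration, architecture and sleep-independent effects all retained as explanations.

Evidence on the size of this bias covers few conditions, so each laboratory should measure its own. Piezo cages remain suitable for screening and for untreated mice.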